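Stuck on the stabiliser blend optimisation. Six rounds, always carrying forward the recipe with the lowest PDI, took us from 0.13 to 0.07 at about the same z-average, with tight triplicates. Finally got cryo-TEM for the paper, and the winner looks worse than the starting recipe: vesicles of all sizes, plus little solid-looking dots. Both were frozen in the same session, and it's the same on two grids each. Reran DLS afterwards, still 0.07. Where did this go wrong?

Most likely it went wrong in using PDI alone to pick winners. A value below 0.1 doesn't establish a narrow distribution, and a gap like 0.07 versus 0.13 can rank batches backwards. Tight triplicates show only precision. PDI comes from an intensity-weighted fit, and for small particles scattering rises with roughly the sixth power of diameter, so micelles can hold much of your polymer and barely register. Your dots are probably stabiliser-rich or mixed micelles. A blend that removes a few large aggregates while making more micelles would score better each round.

Also, √PDI isn't a reliable width, and small vesicles count far more in an image than in DLS. Both measurements can be right, and your matched, duplicate grids make a freezing artefact unlikely.

Here is what I'd do next:

- Measure a few hundred objects per recipe from your existing images, scoring vesicle diameters and the fraction of dots separately. Sample several holes, since ice thickness sorts particles by size.
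- Run the starting recipe and winner down Sepharose CL-2B or similar, quantifying polymer in each fraction. A larger late peak in the winner would show how much has gone into small particles.
- Check the stabiliser blend alone at its working concentration by DLS, and ideally cryo-TEM. Similar dots point to excess stabiliser, so reduce the total. If they need polymer present, suspect mixed micelles and cut the most hydrophilic component.
- Remake the winners from each round and put them through the same column to find where things turned. Whichever component rose over those rounds is your first suspect.

Then restart from the best of those, selecting on the fraction of polymer in vesicles, or encapsulation of a soluble marker per mg of total polymer. Keep PDI as a loose screen, say below 0.15, and image the candidates before carrying one forward. Rank their uniformity by the radius standard deviation divided by its mean, ideally from a vesicle model fitted to SAXS at about 1% w/w, otherwise from cryo-TEM counts. Roughly 15% is relatively narrow and 30% broad. Even a good SAXS fit can miss the dots, so you still need images.

If the paper can't wait, use the starting recipe, provided the counts confirm it's better. Extrusion followed by size exclusion should tighten it further, and you can report the cryo-TEM histogram alongside the z-average and PDI.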